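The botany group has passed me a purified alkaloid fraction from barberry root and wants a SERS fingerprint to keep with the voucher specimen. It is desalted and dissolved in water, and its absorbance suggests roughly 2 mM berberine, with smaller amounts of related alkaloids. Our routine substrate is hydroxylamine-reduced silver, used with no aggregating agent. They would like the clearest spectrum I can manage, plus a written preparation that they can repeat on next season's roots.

The usual approach is to add plenty of sample so that the silver is saturated, and its flaw is that the alkaloid also controls aggregation. Neat fraction diluted twentyfold in colloid would give about 100 µM. Pure berberine is several times weaker there, and at 10 µM, than at its sharp maximum near 1 µM. Nor can I dilute freely, since it vanishes at 0.1 µM.

Calculating a monolayer will not rescue me. The answer varies more than tenfold with the assumed particle concentration, enough to span the whole peak. I need a short series.

First, I will dilute the fraction to about 200, 20 and 2 µM. One volume of each, and of the original, goes into nineteen volumes of fresh colloid, giving roughly 0.1 to 100 µM in decades. The hundredfold dilution is my likely winner.

Second, I will read each mixture immediately with identical settings and integrate 1242-1308 cm⁻¹, provided that band is resolved. Repeats will probably scatter by 5-10%.

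Third, I will collect extinction spectra at equal ages and rank the strength of the band near 700 nm. The strongest should point to the best mixture. Just finding aggregates tells me little, as they form at excessive doses too.

Fourth, I will try intermediate doses on both sides of the leader. I will also check that several normalised bands rise and fall together, which would argue against molecules simply changing orientation.

Finally, I will save the best spectrum with its dilution, colloid batch and mixing time. My instructions will say to try a weaker solution in fresh colloid whenever the signal disappoints.

The 1 µM target is approximate and comes from a single compound in water. The companion alkaloids could move it or flatten the peak, so next season's fraction should get its own series.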